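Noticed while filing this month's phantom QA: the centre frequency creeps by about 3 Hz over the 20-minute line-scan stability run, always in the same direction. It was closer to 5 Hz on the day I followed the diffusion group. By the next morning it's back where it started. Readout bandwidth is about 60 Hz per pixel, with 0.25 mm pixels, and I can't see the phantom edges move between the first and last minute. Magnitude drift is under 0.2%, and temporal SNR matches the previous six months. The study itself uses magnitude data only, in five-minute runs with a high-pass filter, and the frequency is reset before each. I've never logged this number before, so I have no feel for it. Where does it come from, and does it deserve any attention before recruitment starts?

This is ordinary thermal drift, and it needn't hold up recruitment. Running the gradients warms the passive shim iron and nearby metal, which shifts the field slightly until everything cools. That fits the consistent direction, the overnight recovery and the larger change after the diffusion group, whose sequences work the gradients hard.

At 60 Hz per pixel, 3 Hz is 0.05 pixels, or about 13 microns over the full 20 minutes, so you wouldn't expect to see the edges move. Even the 5 Hz day comes to only about 21 microns. With the frequency reset before each five-minute run, you're looking at roughly 1 Hz, or 4 microns, which is far smaller than participants' head motion. Your high-pass filter will remove most of the resulting slow intensity change, and the stable magnitude and temporal SNR confirm that the scanner is behaving.

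I'd keep the protocol as it is, with no extra warm-up or need to avoid the slot after diffusion. Add the drift to your monthly log, along with what ran beforehand, so you learn the normal range. It would be worth mentioning to the engineer if it grew to several times this under similar conditions, began jumping abruptly, or came with a fall in temporal SNR. Otherwise, file the QA as a pass and start booking people.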